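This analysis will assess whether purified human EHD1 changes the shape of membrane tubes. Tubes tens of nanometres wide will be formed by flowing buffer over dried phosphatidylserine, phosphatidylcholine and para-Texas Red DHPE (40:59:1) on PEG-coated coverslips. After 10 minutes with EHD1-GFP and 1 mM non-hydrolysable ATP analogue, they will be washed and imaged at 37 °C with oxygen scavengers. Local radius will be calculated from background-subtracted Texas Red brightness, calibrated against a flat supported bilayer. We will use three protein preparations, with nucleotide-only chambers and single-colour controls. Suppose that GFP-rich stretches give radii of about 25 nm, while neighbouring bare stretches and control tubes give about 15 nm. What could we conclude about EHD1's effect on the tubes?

An EHD1 molecule entering the chamber meets a highly curved membrane with 40% phosphatidylserine, a favourable binding surface. With the ATP analogue bound, it can assemble into a scaffold over the ten minutes but cannot proceed through hydrolysis-driven turnover. The wash removes free protein, while the assembled coat is held by many lipid and protein contacts. Keeping analogue in the wash is sensible, and persistent GFP stretches show that the coat is still there at imaging.

Beneath it, Texas Red lipids continue to diffuse. Because the tube is narrower than the optical resolution, brightness per unit length reports membrane area and hence radius. Could the protein simply brighten the dye? Mimicking a change from 15 to 25 nm would require about 67% more signal from the same membrane area. The para isomer of Texas Red is already a bright fluorophore and is largely insensitive to local pH, so an enhancement that large is unlikely. At 1% label there is little self-quenching to relieve, and a coat has little reason to concentrate the probe so strongly amid abundant anionic lipid. GFP leakage into the red channel is covered by the single-colour controls.

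EHD1 might instead settle on stretches that were already wide. That would require plenty of 25 nm stretches before protein arrived, yet control tubes read about 15 nm, and a fluid tube under uniform tension tends towards a uniform radius. The nucleotide-only chambers also account for incubation, washing and warming.

The supported conclusion is that EHD1, in its ATP-analogue-bound state, locally widens the tubes, producing coated bulges of about 25 nm radius, roughly 1.7 times that of bare membrane. This remodelling does not require ATP hydrolysis. Whether hydrolysis then leads to thinning or scission is a separate question.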